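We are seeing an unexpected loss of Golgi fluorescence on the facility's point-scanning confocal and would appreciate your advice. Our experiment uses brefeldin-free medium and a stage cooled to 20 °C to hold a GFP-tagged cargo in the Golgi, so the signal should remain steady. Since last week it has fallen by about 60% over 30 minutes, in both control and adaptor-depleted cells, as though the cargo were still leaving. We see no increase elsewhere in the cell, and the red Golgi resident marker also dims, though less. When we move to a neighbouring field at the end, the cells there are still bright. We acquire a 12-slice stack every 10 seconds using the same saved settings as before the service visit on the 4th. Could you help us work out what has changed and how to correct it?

This is almost certainly photobleaching. The neighbouring cells stay bright, the resident marker also fades, and the lost GFP appears nowhere else, so your 20 °C block is probably holding. Most likely, the service realigned or replaced a laser, and the same saved percentage now delivers more light. Less likely, the saved configuration now loads with a different zoom, dwell time or averaging.

To confirm, run your sequence on one field, and image another only at the start and end. Ask the facility to compare laser power at the objective with pre-service records, and check the metadata from an old and a new file. Brighter first frames at the same gain would also suggest increased power.

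Restore the previous measured power, or lower it until starting intensities match your old images. Your protocol scans each field 2,160 times, so I would also switch to one stack every 1 to 2 minutes with 5 to 7 slices, opening the pinhole to 1.5 to 2 Airy units. Aim for less than 10% loss over the run. If you need 10-second sampling, a spinning disk is usually gentler.

I would repeat the affected experiments, because correcting a 60% loss is unreliable and the cells may have been photodamaged. Record power in microwatts from now on, so your settings survive the next service.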